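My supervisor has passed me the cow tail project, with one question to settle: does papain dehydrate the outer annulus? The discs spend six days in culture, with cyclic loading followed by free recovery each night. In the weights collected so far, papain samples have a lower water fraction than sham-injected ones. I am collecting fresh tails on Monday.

I should randomize some discs from each tail to day 0 sampling, before any culture. Sham outer annulus can soak up medium, so the papain samples might look dry while holding their native amount of water. I will compute 100 × (wet − dry)/wet and compare each cultured group with day 0 within animals. Papain below day 0 supports dehydration, whereas sham above day 0 means the controls swelled. Other labs report mixed results on that swelling, so I need to check it here before explaining the gap.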